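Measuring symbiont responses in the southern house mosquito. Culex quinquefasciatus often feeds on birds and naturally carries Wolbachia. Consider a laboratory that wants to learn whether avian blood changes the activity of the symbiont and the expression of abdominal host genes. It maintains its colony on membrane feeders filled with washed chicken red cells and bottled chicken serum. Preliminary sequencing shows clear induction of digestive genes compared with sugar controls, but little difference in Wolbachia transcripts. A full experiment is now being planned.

First find out whether the bottled serum was heat-inactivated, as purchased serum often is. Heating disables components that can act in the midgut for hours. In Aedes albopictus it can alter hundreds of host genes and erase an early rise in Wolbachia transcripts. A conclusion about blood therefore requires a matched unheated meal, however well the insects feed or digest.

1. Confirm by PCR that the colony carries Wolbachia.
2. Obtain fresh serum or plasma and divide each bird's sample. Heat half at 56°C for 30 minutes. Keep the other half fresh or freeze it promptly.
3. Mix each portion 1:1 with the same washed red cells. Record any anticoagulant, since EDTA inhibits complement, and check complement activity by hemolysis assay.
4. Offer sugar, heated and unheated meals in parallel. Begin with at least four pools of five abdomens per group, adjusting replication to pilot variance. Collect at six hours and preferably later as well.
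5. Prepare libraries by ribosomal RNA depletion, because poly(A) selection loses bacterial transcripts. Sequence deeply enough for bacterial reads that may be only about one in a thousand. Calculate abundance as (symbiont reads ÷ host-mapped reads) × 1,000,000.
6. Estimate three contrasts with confidence intervals. Unheated versus sugar comes closest to natural feeding and answers the main question. Unheated versus heated measures the effect of heating. Heated versus sugar describes the processed diet alone.
7. Confirm by RT-qPCR using 2^−ΔCt, where ΔCt is the Wolbachia groEL Ct minus the Ct of a stable host reference such as RP49. Use DNA qPCR to separate bacterial growth from increased transcription.

The evidence for this effect is limited and may not extend to Culex or avian blood, which the second contrast will test. A difference would not prove that complement is responsible, because heat changes other components too. If only heated serum is tested, state that in the conclusion.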